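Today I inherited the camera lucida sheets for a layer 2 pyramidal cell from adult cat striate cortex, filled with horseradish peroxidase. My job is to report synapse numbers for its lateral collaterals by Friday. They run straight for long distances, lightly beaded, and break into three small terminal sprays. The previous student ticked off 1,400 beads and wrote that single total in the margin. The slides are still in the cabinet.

A single total will not do, because what a bead means depends on where it sits. In the sprays, almost every bead makes a synapse. On the straight parts, I should expect only about half to do so, with the remainder housing mitochondria and lacking vesicles. The sparser beading is already reflected in the count, but this lower yield per bead is not.

My first task is therefore to sort the ticks into spray beads and straight-part beads. Then I will calculate synapses as spray beads + 0.55 × straight-part beads. If 500 turn out to lie on straight parts, that would give 900 + 275 = 1,175. Repeating the sum with 0.4 and 0.7 would give 1,100 to 1,250.

I should also get the slides out, measure bead sizes and note the smallest ones ticked, since the factor probably depends on that cutoff. Its calibration is slender, so my range may be too narrow. If any tissue is suitable for electron microscopy, I can check by following beads through serial sections for vesicles and postsynaptic densities.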